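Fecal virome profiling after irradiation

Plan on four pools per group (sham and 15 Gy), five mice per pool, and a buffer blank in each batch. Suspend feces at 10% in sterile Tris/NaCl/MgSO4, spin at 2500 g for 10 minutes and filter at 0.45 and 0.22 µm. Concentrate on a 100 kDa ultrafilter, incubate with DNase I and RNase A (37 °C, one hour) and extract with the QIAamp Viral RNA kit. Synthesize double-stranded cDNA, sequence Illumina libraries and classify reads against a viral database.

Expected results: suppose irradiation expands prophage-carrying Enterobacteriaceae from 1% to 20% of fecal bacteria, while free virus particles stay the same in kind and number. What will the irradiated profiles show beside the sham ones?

Let's trace what earns a read here. A sequence must stay in the supernatant, pass a 0.22 µm filter, be retained at 100 kDa and survive the nucleases, which mostly selects genomes inside free capsids. The kit recovers DNA as well as RNA, so we can see DNA phages too. An integrated prophage, however, travels with its bacterium into the pellet or onto the filters.

Could bacterial DNA give us the same signal? Lysed cells release fragments that pass the filters and concentrate on the ultrafilter, and a viral database would label their prophage segments as phage. But that DNA is largely exposed, and it meets DNase for an hour with magnesium present. Some will survive, for example inside membrane vesicles, so we should size the remainder.

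Suppose, as a rough illustration, that 10% of reads are still bacterial and broadly mirror the community. If Enterobacteriaceae supply 20% of those, and prophages make up about 5% of their genomes, we get 0.1% of all reads, against 0.005% in shams. That could make a few rare phage assignments rise, especially as enterobacterial phages are well represented in databases. To reshape the main profile, though, we would need far heavier carryover or very few classifiable viral reads, and nothing here points to either. The buffer blank cannot measure this carryover, but bacterial reads outside prophage regions can.

We might also wonder about irradiation inducing those prophages. That would release real particles which we would detect, but we have stipulated that free particles stay the same in kind and number.

So we expect the irradiated profiles to look essentially like the sham ones, within pool-to-pool variation and with at most a trace increase in enterobacterial prophage reads. The twentyfold bacterial expansion is largely discarded with the cells, and we would need whole-stool sequencing to see it properly.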